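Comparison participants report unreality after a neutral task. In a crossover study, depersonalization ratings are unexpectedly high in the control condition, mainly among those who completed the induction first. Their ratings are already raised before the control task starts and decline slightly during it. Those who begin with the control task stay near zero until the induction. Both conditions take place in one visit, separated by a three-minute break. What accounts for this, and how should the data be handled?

This is carryover from the induction. Ratings are high before the control task begins, fall during it, and stay near zero when control comes first, so three minutes was too short a washout. Lingering expectations may contribute, but the neutral task itself looks fine.

1. Base the main estimate on the first period only, comparing induction and control as randomized groups and adjusting for the initial baseline. This is free of carryover, though less precise.
2. Plot every time point by order, and report the planned crossover analysis alongside, with condition and period in the model. It will probably underestimate the effect. State that the change of analysis followed inspection of the data.
3. Don't try to repair the second period by subtracting its baseline, because that baseline was affected by the induction and recovery would look like a control effect. Excluding only those who stayed high would also bias the comparison.
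4. Treat other second-period outcomes in the induction-first group as contaminated too.

Next time, put the conditions on separate days, ideally a week apart. If one visit is unavoidable, pilot a 20 to 30 minute break with grounding and ratings every five minutes, or use parallel groups if recovery is unreliable. Since participants stayed affected longer than expected, check that they're back to baseline before they leave.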